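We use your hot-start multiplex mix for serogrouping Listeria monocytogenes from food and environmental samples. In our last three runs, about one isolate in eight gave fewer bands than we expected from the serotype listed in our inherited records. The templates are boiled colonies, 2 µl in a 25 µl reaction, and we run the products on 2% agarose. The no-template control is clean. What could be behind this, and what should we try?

The likeliest cause is the boiled template. Listeria lyses poorly, and excess cells or agar inhibit the reaction, usually costing you the larger bands first. Rerun the affected isolates using the lysate neat and diluted 1:10, alongside 10 to 20 ng of column-purified DNA prepared with lysozyme. Include a control strain for each serogroup. If the bands return, switch to a small colony from nonselective agar heated in 100 µl of 5% Chelex for 15 minutes, and use the spun supernatant.

If purified DNA gives the same short pattern, suspect the inherited records or a mixed stock, especially if the pattern fits another serogroup. Restreak and test three colonies. In the Doumith scheme, the 370 bp band alone is expected for 4a, 4c and other Listeria species, so confirm those isolates by hly PCR.

If the same band is always missing or is weak in the controls, run that primer pair alone. A product points to multiplex imbalance, so use fresh primers, raise that pair's concentration and allow 90 seconds for extension. The 906 bp band is particularly easy to lose, making 1/2c look like 1/2a. No product, with a working control, suggests an absent or altered target, which genome sequencing will resolve. Some 4b strains, notably ST782, lack the 597 bp target and so read as 1/2b, as do a few 1/2a strains. Before changing a record to 1/2b, confirm it with full O and H antisera or by core-genome comparison with strains of known serotype.

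Should the controls still drop bands, send us the lot number, cycling program and gel image.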